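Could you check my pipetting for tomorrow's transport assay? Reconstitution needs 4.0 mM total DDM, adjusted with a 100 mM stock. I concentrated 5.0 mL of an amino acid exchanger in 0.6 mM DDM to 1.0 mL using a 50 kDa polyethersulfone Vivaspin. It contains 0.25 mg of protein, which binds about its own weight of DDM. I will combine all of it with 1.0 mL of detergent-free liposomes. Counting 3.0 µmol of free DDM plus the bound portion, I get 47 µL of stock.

You probably need about 72 µL. Your volume would leave the mixture near 2.8 mM, because it assumes that the concentrator kept all the DDM.

1. Correct the free detergent first. Although its roughly 70 kDa micelles exceed the cutoff, dilute DDM passes your device with hardly any accumulation. Use final = initial × [1 + cf × (n − 1)], with fold concentration n = 5 and empirical factor cf near zero. That leaves 0.6 µmol in your millilitre.

2. Include the bound detergent. Your 0.25 mg of bound DDM is about 0.5 µmol, making 1.1 µmol altogether.

3. Work out the addition as (target × mixture volume − amount present)/(stock − target). This gives (4.0 × 2.0 − 1.1)/(100 − 4.0) = 0.072 mL.

4. Verify before pipetting, since the factor is thinly supported and protein can raise it. Proton NMR of an aliquot against 1 mM DSS gives total DDM. Compare the one-proton signal at 5.34 ppm with DSS per proton, and correct for dilution.

Recalculate if you change concentrators or starting concentration. With 50 kDa regenerated cellulose, expect cf around 0.6.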